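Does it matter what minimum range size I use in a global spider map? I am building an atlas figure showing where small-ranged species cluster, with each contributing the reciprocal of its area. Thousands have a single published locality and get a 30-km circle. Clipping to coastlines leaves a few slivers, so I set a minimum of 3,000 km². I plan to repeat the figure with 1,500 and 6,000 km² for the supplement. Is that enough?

No. Those three figures could agree nicely and all be misleading, because every minimum you propose is close to the size of one circle. Most single-locality spiders occur more widely than you have drawn them. Even your highest floor gives them about 17 times the weight of a species spanning 100,000 km², so expect little islands of high scores wherever arachnologists have worked.

Swap the floor for an added constant on a much bigger scale: weight = 1/(area + c), with c initially 60,000 km². That brings the advantage down to about 2.5 while still strongly favoring those spiders over continent-wide species. You needn't discard any.

For your supplement, sum these weights on an equal-area grid at c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². For the main figure, pick the smallest c where the islands have largely gone and thoroughly studied small centers are still visible. Flag centers that change, and check the rest against smoothed record density.

Treat 60,000 as a rule of thumb. Poor dispersers, such as cave spiders, can have truly tiny ranges and may call for less.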